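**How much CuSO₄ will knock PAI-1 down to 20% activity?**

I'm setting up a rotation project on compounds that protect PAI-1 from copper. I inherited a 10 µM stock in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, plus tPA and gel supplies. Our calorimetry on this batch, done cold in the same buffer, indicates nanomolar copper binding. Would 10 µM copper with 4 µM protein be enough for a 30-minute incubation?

**Best answer**

Lower the ammonium sulfate to 100 mM just before the challenge, and find your dose by titrating in that buffer. Expect to need more than 150 µM copper for 80% loss.

The salt that keeps your stock active also suppresses inactivation by copper. Half the activity goes in 30 minutes at around 150 µM copper in 100 mM salt, whereas at 250 mM it takes upwards of 1000 µM. Your calorimetry cannot set the dose, because the nanomolar binding belongs to a separate, apparently protective site. Cold, high-salt buffer is still appropriate for binding measurements.

Here is the procedure:

1. Leave the stock on ice in its current buffer until you are ready, so that it stays active.
2. Prepare copper solutions in 17 mM MOPS at five-thirds of the desired final concentrations. Cover zero and 5–1000 µM final. Correct them for pH 7.4 at 37 °C, as copper can lower the pH by about 0.2 units.
3. Mix 20 µL of stock with 30 µL of each solution. You now have 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.
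4. Incubate for precisely 30 minutes at 37 °C. The result reflects a rate, so timing matters.
5. Add equimolar tPA, run non-reducing SDS-PAGE, and measure the complex bands with background subtracted.
6. Divide by the copper-free sample that underwent the same incubation. It will have lost roughly a quarter of its activity on its own.
7. Plot the fractions against log copper and interpolate at 0.2.
8. Confirm that dose after your full cold hold, at the protein concentration you will screen with, counting any salt in your compounds.

Those midpoints have little replication behind them, so include a 250 mM series in your pilot to verify that dilution restores sensitivity. If the low-salt curve comes out flat, check its final salt before adding copper.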